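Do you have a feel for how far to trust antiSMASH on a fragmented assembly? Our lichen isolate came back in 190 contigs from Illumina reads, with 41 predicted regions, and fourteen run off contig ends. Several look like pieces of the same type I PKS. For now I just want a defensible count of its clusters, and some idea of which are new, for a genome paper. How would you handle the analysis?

I'd trust antiSMASH to find the core genes, but 41 is not a cluster count. Report "41 regions, 27 internal to contigs and 14 at contig edges," then give a curated range. Fragmentation splits clusters, especially repetitive modular PKSs, while single regions can merge neighbours.

First check completeness and contamination with CheckM2 or BUSCO, since lichen isolates can carry companions. Run the current antiSMASH in the appropriate bacterial or fungal mode with KnownClusterBlast and ClusterBlast, and inspect the 27 for merged clusters.

For the fourteen, look for connections in the assembly graph with Bandage and align them to a close relative's complete genome. Group pieces only where the evidence agrees, as similar KS domains alone don't establish linkage. Count every fragment separately for the upper estimate, and collapse all plausible partners for the lower.

For novelty, run BiG-SCAPE with MIBiG and related genomes, reporting versions and cutoffs, then inspect the best matches in clinker. Judge by core genes and domain order, because antiSMASH similarity scores reflect shared genes rather than product identity. Describe complete, unmatched clusters as "putatively novel" and leave fragments unassigned.

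That is enough for a genome paper. If the PKS becomes a headline claim, add about 50-fold Nanopore coverage, or test a few proposed joins by PCR and sequencing.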